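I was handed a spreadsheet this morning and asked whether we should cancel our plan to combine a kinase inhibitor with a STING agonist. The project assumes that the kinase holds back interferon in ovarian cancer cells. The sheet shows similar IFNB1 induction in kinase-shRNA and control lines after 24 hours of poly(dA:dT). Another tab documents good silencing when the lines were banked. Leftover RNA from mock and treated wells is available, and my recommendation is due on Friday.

First I need the kinase transcript measured in the treated wells at harvest. The banking record cannot tell me that. Stimulation can restore a silenced message within a day without shifting it in controls, so I could be cancelling a project over cells that had lost their knockdown.

I'll assay kinase, IFNB1 and a reference in all four groups. With ΔCq as gene minus reference, the kinase fraction remaining is R = 2^−(ΔCq_knockdown − ΔCq_control), calculated separately for mock and treated wells. I'll test the line-by-treatment interaction on ΔCq for both genes and plot against mock controls.

If R nears 1, Friday's answer is that we cannot tell yet. I'll request acute inhibition or knockout, which avoid RNAi, plus overexpression to see whether IFNB1 falls. I want cGAMP included, since our plan concerns STING and poly(dA:dT) can also engage RIG-I.

I shouldn't presume recovery, as the evidence is slim and only at RNA level. If blots show depletion throughout treatment, I'll weigh saturation, bypass and redundancy against our premise simply being wrong.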